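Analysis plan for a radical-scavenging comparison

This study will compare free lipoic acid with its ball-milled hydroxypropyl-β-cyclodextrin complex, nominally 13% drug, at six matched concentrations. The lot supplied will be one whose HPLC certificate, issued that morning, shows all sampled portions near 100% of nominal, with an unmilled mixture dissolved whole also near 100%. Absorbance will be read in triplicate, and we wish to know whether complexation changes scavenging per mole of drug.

Concentrations will be calculated from nominal loading. That practice can fail for this complex, since milling at 30 Hz for 10 to 20 minutes can leave about a third less drug than intended without any warning from solid-state tests. Our lot, however, will have a same-day assay showing full and uniform content against a sound control. This excludes the shortfall, whatever its mechanism.

Drug mass will be taken as powder mass multiplied by 0.13. A 10 mM stock thus requires 20.6 mg of lipoic acid, or about 159 mg of complex, in 10 mL. The free drug stock will be made to the same molarity in the same solvent. Both will be kept dark and diluted in parallel.

After subtracting the appropriate blanks, including cyclodextrin alone, we will fit scavenging against concentration for each preparation and report the difference with a confidence interval. An upward adjustment of powder mass would only bias that comparison. We will retain the milled material and weigh it without correction.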